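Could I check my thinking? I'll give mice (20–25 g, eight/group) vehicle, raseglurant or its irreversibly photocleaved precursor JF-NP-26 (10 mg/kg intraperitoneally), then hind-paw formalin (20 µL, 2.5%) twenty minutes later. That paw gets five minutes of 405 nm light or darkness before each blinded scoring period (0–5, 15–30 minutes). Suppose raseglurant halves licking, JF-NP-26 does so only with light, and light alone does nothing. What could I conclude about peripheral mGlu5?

Let's follow what the light makes. It releases raseglurant irreversibly in a perfused paw, so active drug could leave and reach the spinal cord or brain. How much? We inject 200–250 µg of precursor, and the paw is under roughly 1% of body mass. Blood replenishes it, but even a few tenths of a millilitre passing through per illumination carries little of a lipophilic dose distributed through the tissues. Haemoglobin also absorbs 405 nm strongly, and the cage accounts for about half the precursor's mass. As a rough estimate, we release 0.1 mg/kg or less, against 10 mg/kg in the comparator. That can give a useful local concentration, but is unlikely to match the systemic effect after dilution, especially in the first phase.

We also have the coumarin cage, which absorbs light and leaves a by-product. Could its photochemistry silence nerve endings? Light alone wouldn't test that, but we would need substantial nerve impairment from a small amount of chromophore, and photosensitization more usually provokes pain. Release of a known analgesic explains the result much better. Meanwhile, our light-only group covers heating and handling, and the dark precursor group covers meaningful uncaging by formalin or metabolism.

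We can therefore reasonably conclude that mGlu5 in the illuminated paw contributes to formalin pain behaviour, and that inhibiting it locally is sufficient to roughly halve licking in the affected phases. Illuminating the opposite paw would confirm locality, and we would expect little effect. The result doesn't identify the responsible cell type or exclude a central contribution to systemic raseglurant's action.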